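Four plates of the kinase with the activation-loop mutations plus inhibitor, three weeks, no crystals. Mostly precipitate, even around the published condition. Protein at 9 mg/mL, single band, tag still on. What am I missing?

Most likely the protein is too concentrated for this mutant, which may be less soluble than the published version. Try 3 and 5 mg/mL against 50 to 100% of the published precipitant concentration.

Before that, cleave the tag and run size exclusion, since a single band can hide aggregates. Check intact mass too, because kinases often carry mixed phosphorylation. If yours does, treat with lambda phosphatase.

The inhibitor could also be precipitating, which a protein-free drop will reveal. Add a two- to threefold excess to dilute protein, keep DMSO below 2%, then concentrate and spin. A thermal shift will check that the mutant still binds it.

If that fails, crystallize the published construct and microseed from it into broad screens, as your mutations may have disrupted a crystal contact.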